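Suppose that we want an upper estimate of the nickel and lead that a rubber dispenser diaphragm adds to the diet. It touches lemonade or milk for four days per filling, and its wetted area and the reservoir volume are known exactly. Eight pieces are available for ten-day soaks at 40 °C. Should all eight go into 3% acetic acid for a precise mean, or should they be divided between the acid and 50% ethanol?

Scaling from small pieces to a real dispenser is the familiar worry, but the known geometry reduces that to arithmetic.

More troubling is the attempt to bound several kinds of exposure by measuring only one. Different media mobilise different constituents of a solid, and replication in one medium reveals nothing about what another would remove.

The acid represents lemonade, leaving milk unexamined. Eight closely agreeing values could thus yield an "upper estimate" that is much too low. Rubber can release nickel into 50% ethanol, the conventional dairy simulant, even when none is quantifiable in acid, and for lead the gap in some elastomers exceeds a hundredfold. The reason has not been established.

We therefore divide the pieces, because acid cannot be assumed to give the maximum. Four go into each liquid at 2 mL per cm², with blanks for both. For each metal we select the higher result, multiply by the area-to-volume ratio in use, and divide by that in the test. This concentration enters the intake estimate, with a note that ethanol's fidelity to real milk is uncertain.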